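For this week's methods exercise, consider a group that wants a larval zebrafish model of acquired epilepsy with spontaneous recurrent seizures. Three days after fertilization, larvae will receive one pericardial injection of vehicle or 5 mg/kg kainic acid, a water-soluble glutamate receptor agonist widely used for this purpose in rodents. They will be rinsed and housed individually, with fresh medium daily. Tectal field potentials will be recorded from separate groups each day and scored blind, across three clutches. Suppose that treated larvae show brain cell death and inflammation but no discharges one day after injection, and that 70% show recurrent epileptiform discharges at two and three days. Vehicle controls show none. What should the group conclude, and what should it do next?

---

Injury, a quiet interval and then recurrent discharges look just like the rodent sequence. But why do I call the late seizures spontaneous in a rodent? The animal clears kainate long before they appear, so the drug cannot still be provoking them. Here the gap is only two days, and clearance has been assumed.

Injection trauma is a poor explanation, since vehicle larvae show nothing. Separate groups exclude damage from repeated recording, and blind scoring across three clutches makes bias or a peculiar family unlikely. I accept that kainate causes the discharges.

Does rinsing establish that it has gone? That removes drug from the water, but this dose went inside. Kainate is charged, crosses membranes poorly and, as far as I know, is eliminated mainly by excretion. A larva this young has only a simple pronephros and immature gills, so water solubility need not mean escape. The dose amounts to roughly 23 micromoles per kilogram, which would be tens of micromolar in body water. Even a modest retained fraction could excite neurons, and the blood-brain barrier is still maturing.

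The silent first day seems to argue against this, because the body burden should be higher then. Yet slow redistribution into the brain, recovery from excitotoxic suppression, or maturation of receptors and circuits could each delay a response to lingering drug. Cell death and inflammation would appear under either reading. Retention is therefore a serious possibility, although I cannot tell from these results whether it occurs.

A glutamate antagonist would not separate the explanations, since it could suppress true epileptic seizures too. Measuring the drug is more decisive. If it has fallen well below active concentrations before discharges begin, acquired epilepsy becomes convincing. If it persists, spontaneity remains unproven.

The group should conclude only that injection produces delayed, recurrent epileptiform activity. Its next experiment should be to measure kainate by mass spectrometry in pooled heads and trunks of rinsed larvae, just after injection and on each recording day, before describing this as a model of epilepsy.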